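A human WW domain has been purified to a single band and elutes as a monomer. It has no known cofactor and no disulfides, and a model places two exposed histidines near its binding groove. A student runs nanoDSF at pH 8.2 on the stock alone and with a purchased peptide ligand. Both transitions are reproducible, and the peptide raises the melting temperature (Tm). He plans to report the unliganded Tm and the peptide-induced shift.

**1. Two exposed histidines are present at pH 8.2. Why does that matter?**

Above about pH 6.5, histidines become better at binding metal. Helped by nearby carboxylates or a terminal amine, they can capture traces of zinc from reagents or equipment and keep it through chromatography. Binding to the folded domain would raise Tm although this is not a metalloprotein. The peptide could also supply metal or help to hold it. Purity and reproducibility exclude none of this, so both of his numbers are uncertain.

**2. What experiment should he run?**

He should compare untreated material with material stripped by Chelex. After reserving half of his stocks, he washes the alkaline resin and equilibrates it with assay buffer until the pH is steady. He then treats protein, buffer and peptide in separate tubes, starting with about 50 mg of resin per mL and an hour of gentle mixing. Leaving the peptide untreated could put metal straight back.

He removes the resin, works in metal-free plastic, and checks pH and protein concentration again. Finally, he melts treated and untreated domain, each with and without the corresponding peptide stock, in triplicate at equal concentration and ramp rate. Any other pH he reports needs its own comparison.

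**3. How should he interpret and report the outcome?**

The treatment effect is Tm(untreated) − Tm(treated). Its typical size is not established, so he must judge it against his own scatter. If metal explains a clear drop, about 1 mM EDTA should give a similar Tm, further resin should change nothing, and about one equivalent of the suspected metal should raise Tm again. Recovery argues against damage, and ICP-MS can identify the metal. If neither chelator has an effect, exchangeable metal is probably unimportant.

He reports the treated baseline, states the treatment, and gives the shift as Tm(treated, with peptide) − Tm(treated, alone). A shift that survives treatment supports binding that does not depend on metal.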